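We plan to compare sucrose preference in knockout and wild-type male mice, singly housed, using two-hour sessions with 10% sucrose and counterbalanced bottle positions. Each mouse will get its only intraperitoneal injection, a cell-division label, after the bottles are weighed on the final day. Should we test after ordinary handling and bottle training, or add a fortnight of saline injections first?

Side bias is the usual concern, and your counterbalancing covers it.

Pairing a procedure with a ratio raises another, since a ratio can move for reasons unrelated to what it supposedly reports. One plant hormone sensor, for instance, dips inexplicably at the shoot tip's centre even when made insensitive to hormone. In sucrose tests, an unfamiliar injection beforehand can boost water intake, enlarging the denominator and mimicking reduced reward.

But the injection has to precede the drinking, and yours comes after the last measurement. It cannot affect any of your volumes.

Take the first option. Handle and train the mice until drinking is stable, subtract empty-cage drip, and compare genotypes on sucrose as a percentage of total intake. Then give the label as planned.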